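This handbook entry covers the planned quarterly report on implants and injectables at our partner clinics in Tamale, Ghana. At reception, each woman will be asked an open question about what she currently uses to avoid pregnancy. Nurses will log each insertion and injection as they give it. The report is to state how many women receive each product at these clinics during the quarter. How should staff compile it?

Question wording matters when use is estimated from women's own answers. At selected African sites, describing and asking about each method can roughly double implant and injectable reports, although labs' results differ and a survey team should check this in a local pilot. This report counts services that nurses record as they provide them. Neither an unmentioned method nor a mistaken yes at reception can change that count, so an ordinary register tally is right.

1. Extract every implant insertion and injection dated within the quarter, because these entries directly record what the report asks for.
2. Count each client number once per product, because a woman may return for another injection or visit more than one clinic.
3. Reconcile the logged procedures with stock issued, because discrepancies can reveal missing or duplicate entries.
4. Leave reception answers out of the tally, because they may describe methods obtained earlier or elsewhere.
5. Label the totals as women served at these clinics, so that readers know what was counted, and submit them without adding any interview questions.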